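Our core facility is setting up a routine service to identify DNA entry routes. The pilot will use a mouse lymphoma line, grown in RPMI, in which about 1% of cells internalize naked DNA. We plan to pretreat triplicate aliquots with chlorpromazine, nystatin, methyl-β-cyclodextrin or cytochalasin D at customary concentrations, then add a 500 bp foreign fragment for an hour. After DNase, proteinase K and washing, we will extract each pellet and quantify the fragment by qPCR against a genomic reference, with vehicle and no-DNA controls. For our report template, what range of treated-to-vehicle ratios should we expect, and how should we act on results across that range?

We might start by drawing a scale from zero, for complete inhibition, to one, for no effect. But that assumes the drugs can only close entry routes, so let's consider what else happens to the treated cells.

Chlorpromazine is a membrane-active amphiphile, nystatin disrupts sterol-containing membranes, and methyl-β-cyclodextrin extracts cholesterol. Customary doses can injure lymphoid cells, particularly without serum. Our baseline comes from just 1% of cells, so if treatment lets another 2% acquire a similar load, the ratio becomes three. Even complete inhibition of the natural route could be hidden by new entry into 1% of the remainder. Compensatory uptake could also raise the signal.

Does our cleanup rescue us? DNase and proteinase K remove accessible DNA, including much of that in permanently leaky cells, but cells that reseal protect their cargo. The no-DNA control cannot reveal this. Nor does the genomic reference help, since 99% of it comes from cells that normally take up nothing. If a drug kills the rare competent cells, the ratio collapses while the reference and overall viability barely move. If it preferentially removes the others, the ratio rises. Triplicates would faithfully reproduce either artifact.

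Our template must therefore run from near zero to severalfold above one, with no fixed ceiling. Half a qPCR cycle is about 1.4-fold, so we might provisionally treat 0.7 to 1.4 as unresolved until the pilot supplies its own variance. Below that band we report reduced recovery, within it no detectable net change, and above it increased recovery, with membrane damage to be investigated.

The risk of misassigning a route is too substantial to launch on these ratios alone. We should first run a fluorescent version of the fragment by flow cytometry, with absolute counts and a membrane-impermeant dye present during uptake, to find doses that cause neither leakage nor cell loss. We should also confirm that those doses block their intended pathways using known cargo, such as transferrin for chlorpromazine. Only decreases passing both checks should be reported as evidence for a candidate route.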